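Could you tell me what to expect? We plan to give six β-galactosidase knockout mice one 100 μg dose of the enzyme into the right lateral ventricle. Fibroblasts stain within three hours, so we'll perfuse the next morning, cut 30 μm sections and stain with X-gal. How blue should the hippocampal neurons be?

Your only collection time comes from cells bathed directly in enzyme, the fastest case available. On such a schedule, anything slower looks incapable. Marrow cultures are a good example: a one-week harvest suits one progenitor of immune dendritic cells, but makes another, which peaks after the second week, seem barren.

Here fibroblasts set the pace and neurons trail, possibly because enzyme moves slowly through tissue. Expect blue mainly around vessels and little or none in neurons, which you could mistake for failed delivery.

Hippocampal neurons stain by 48 hours, though the evidence is limited and the peak unknown. Move your main group there, and put any spare mice at 72–96 hours. If the nine-day half-life in fibroblasts holds, about 86% of internalised activity survives two days. Score neuronal layers separately from vessels, and if only vessels stain, collect later before changing the dose.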